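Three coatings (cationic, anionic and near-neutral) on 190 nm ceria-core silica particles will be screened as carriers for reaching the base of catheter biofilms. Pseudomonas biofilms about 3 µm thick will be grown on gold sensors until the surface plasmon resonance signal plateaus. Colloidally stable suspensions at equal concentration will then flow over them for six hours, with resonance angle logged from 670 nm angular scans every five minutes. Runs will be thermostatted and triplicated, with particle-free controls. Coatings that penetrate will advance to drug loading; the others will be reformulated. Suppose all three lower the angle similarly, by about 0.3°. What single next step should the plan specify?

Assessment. At 670 nm, the plasmon field senses only the first couple of hundred nanometres above the gold, a small fraction of a 3 µm biofilm. Silica and ceria both have higher refractive indices than hydrated biomass, so particles arriving in an otherwise unchanged basal layer should raise the angle. A fall of 0.3° implies an index decrease of a few thousandths, most simply explained by water replacing material near the surface.

Thermal drift is an unlikely cause, since that change would require warming by many degrees in a thermostatted instrument. A mismatch between growth medium and suspension liquid could be large enough, but would appear as an early step, reproduced in the particle-free runs and visible in the critical angle of the existing scans. Neither possibility calls for another experiment.

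The biofilm itself is the weaker assumption. A plateau shows that the sensed layer has stopped gaining mass under growth conditions, with no assurance that it will persist through six hours of different flow. Pseudomonas can disperse, loosen its attachment or remodel its matrix within that period as nutrients and oxygen change. A comparable decline in the controls would implicate those conditions, whereas flat controls would suggest a response to particles, possibly involving their shared core or size. In either case, biomass loss could conceal a smaller positive signal from particles reaching the base.

Agreement among the coatings does not resolve this. Cationic and anionic particles should interact differently with a charged matrix, so matching shifts more probably reflect a common biofilm response than equal penetration. Advancing all three risks loading carriers that never arrived, while reformulating them risks discarding one that did.

The plan should therefore specify cross-sectional electron microscopy of the six-hour sensors, including particle-free controls, before any coating is advanced or rejected. Backscatter contrast from ceria can locate particles relative to the gold, and cryogenic preparation would limit artificial detachment. Basal loss is likely but unproven; that the angle alone cannot rank these coatings is close to certain.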